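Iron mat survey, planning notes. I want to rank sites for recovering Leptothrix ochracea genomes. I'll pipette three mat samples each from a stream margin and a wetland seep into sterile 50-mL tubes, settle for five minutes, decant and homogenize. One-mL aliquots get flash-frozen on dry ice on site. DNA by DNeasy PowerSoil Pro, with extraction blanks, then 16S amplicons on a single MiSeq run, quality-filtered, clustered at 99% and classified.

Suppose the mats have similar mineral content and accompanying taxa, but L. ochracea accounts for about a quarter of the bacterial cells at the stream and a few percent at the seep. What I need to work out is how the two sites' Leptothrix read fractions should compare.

I need to know whether anything besides abundance makes a Leptothrix cell yield more reads at one site. Its 16S copy number, primer match and ease of lysis could all shift its read share, but with similar accompanying taxa those biases should be much the same at both. Iron oxides can bind DNA, though similar mineral content makes that a shared effect too. A common bias changes the percentages while preserving their order.

Could flash freezing upset that? It may rupture cells, but their DNA stays in the aliquot and is recovered if I extract the whole thing. Both sites get identical treatment, so I see no reason for a large loss at just one.

Settling and decanting might cancel less neatly, because a looser mat could lose more filaments or free cells. However, 25% against, say, 3% is about an elevenfold difference in the ratio of Leptothrix to other bacteria. Decanting would have to favour Leptothrix at the seep by that much to erase the contrast, which is implausible for such similar mats.

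I therefore expect the stream's Leptothrix read fraction to be clearly higher, by roughly five- to tenfold. For illustration, a shared twofold overrepresentation would give about 40% against 6%, and a twofold underrepresentation about 14% against 1.5%. The reads needn't equal the cell fractions to rank the sites correctly, and I would put the stream first for genome recovery.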